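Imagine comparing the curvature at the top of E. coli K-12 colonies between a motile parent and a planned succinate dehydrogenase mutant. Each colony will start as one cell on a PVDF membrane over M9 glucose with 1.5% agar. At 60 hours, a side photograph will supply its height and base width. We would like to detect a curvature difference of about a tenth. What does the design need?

Approximate the colony as a spherical cap with height h and base radius a. Its curvature is

κ = 2h/(a² + h²).

For a shallow cap, κ ≈ 2h/a², so at fixed height δκ/κ ≈ −2δa/a. If apparent radius changes by 5% with viewing direction, curvature changes by about 10%, the whole effect sought. The design therefore needs nearly circular colonies.

Hard agar does not guarantee them. In one motile K-12 background, and possibly others, single cells on these filters yield asymmetric colonies by 24 hours. Removing flagellin from that strain with a ΔfliC deletion makes them highly symmetric, reducing δa at its source. It follows that ΔfliC should be the default parent, and that control and mutant must share it so that only the metabolic gene differs.

To learn whether your background needs this, compare roundness and size across about 20 motile colonies at 24 and 60 hours. Round, consistent colonies let you keep it. Given irregular ones, test a matched ΔfliC strain alongside, and make the metabolic mutant there if roundness and consistency improve.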